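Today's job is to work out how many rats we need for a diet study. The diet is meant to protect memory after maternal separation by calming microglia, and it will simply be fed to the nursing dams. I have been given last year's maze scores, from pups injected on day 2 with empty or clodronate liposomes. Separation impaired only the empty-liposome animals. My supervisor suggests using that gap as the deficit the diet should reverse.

That gap may not exist in pups we never inject. Empty liposomes can change newborn microglia, so separation might have needed them, or the procedure, to impair memory. Rescue by clodronate cannot exclude this. The idea is unconfirmed, but halving the effect would roughly quadruple my sample size.

I will first propose crossing both rearing conditions with no injection, saline, empty liposomes and clodronate. I will compare separated-minus-normal differences across treatments, by sex and with confidence intervals, and base my calculation on the uninjected difference. If that is near zero, the diet may have nothing to reverse.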